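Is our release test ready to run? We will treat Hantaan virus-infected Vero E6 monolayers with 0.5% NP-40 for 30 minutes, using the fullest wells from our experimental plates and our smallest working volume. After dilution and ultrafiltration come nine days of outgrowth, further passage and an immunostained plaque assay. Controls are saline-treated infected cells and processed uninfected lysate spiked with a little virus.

Leftover detergent suppressing outgrowth is the obvious worry, but your spiked control would expose that. You are also letting a test preparation vouch for later samples, which overstates killing if the preparation lacks something that protects those samples. This is how free hantavirus makes unheated 1% SDS look dependable, although infected cells remain infectious in it and gentler NP-40 does better.

Such an error needs a difference between what is tested and what is released. Your test uses the experimental monolayers themselves, at the least favourable ratio of cells to buffer, so nothing has been left out. Run it as written. If both controls grow and all treated replicates are negative, submit the results for biosafety approval.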